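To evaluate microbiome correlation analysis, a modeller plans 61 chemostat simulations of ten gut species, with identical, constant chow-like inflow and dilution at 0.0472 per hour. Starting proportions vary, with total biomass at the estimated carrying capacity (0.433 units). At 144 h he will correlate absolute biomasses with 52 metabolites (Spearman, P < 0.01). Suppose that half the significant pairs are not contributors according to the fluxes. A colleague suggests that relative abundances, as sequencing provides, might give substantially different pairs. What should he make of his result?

Let's write down what separates the two measures. A species' relative abundance is its biomass divided by the total in that simulation. Spearman correlation uses only ranks, so if we divide all 61 values by the same total, nothing changes. For the colleague's concern to matter, totals must vary enough between runs to reorder a species' abundances substantially.

How much variation should we expect? Every run starts at 0.433 units, the estimated carrying capacity, and receives the same nutrients at the same dilution rate. Multiplying 0.0472 per hour by 144 hours gives about 6.8 volume changes, so by the end, total biomass is set mainly by that shared supply. Species differ in yield, so the totals will not be identical, but with the same ten species available to use the food, they should stay close. Individual species, started in different proportions, can plausibly differ severalfold between runs. Dividing those wide differences by a nearly constant total will mostly swap neighbouring ranks. We might see more reordering for a species that dominates every run, and a few pairs near P = 0.01 will cross the threshold, but the overall list should be similar.

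Now let's ask why noncontributors would appear at all. Species compete and cross-feed, so one can track a metabolite simply because it rises or falls with the species that produces or consumes it. Those correlations are real, and they arise with perfectly measured absolute biomass.

So he can take the result at face value: in this simulated community, a significant correlation identifies a flux-defined contributor only about half the time. Relative abundances should give largely the same pairs and a similar error rate, as he can confirm by dividing his existing output by the totals. The distinction would matter more in real gut samples, where total microbial load varies widely.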